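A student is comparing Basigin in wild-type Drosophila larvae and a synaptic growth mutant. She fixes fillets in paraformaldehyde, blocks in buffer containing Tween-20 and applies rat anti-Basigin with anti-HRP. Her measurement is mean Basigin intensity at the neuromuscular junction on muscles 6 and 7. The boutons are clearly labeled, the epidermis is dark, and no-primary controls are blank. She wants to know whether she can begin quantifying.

1. When does fixing first mislead with this antibody?

It misleads when the question concerns epidermis, which can stay blank despite bright junctions. That question calls for 15 minutes of primary on live fillets before fixation.

2. Does that affect her measurement?

It does not. She is measuring neuromuscular Basigin, which stains well after fixation, and she already uses the recommended Tween-20.

3. How should she proceed?

She should keep her protocol, image both genotypes with identical, nonsaturating settings, and compare background-subtracted junction intensities as planned.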